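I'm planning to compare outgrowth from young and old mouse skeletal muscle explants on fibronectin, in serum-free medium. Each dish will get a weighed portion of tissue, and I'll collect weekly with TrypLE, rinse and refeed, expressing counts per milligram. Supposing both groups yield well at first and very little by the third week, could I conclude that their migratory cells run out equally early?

Unequal amounts of tissue would be the usual objection, but your weighing covers that. What concerns me is that each measurement digests the surface on which the next depends. A step that separates things tends to remove whatever else is lightly attached, which then seems never to have been there. In gel filtration, for instance, salt and dilution can part two proteins held by charge, so they appear not to bind.

Your lightly attached component is the coating. Losing it would depress both groups, mimicking exhaustion and hiding any age difference, so that conclusion wouldn't be safe.

Serum-free heart explants can lose adhesion after one short TrypLE harvest while still releasing cells, probably because fibronectin comes off. For muscle this is only a suspicion. Split each animal's tissue, and give half the dishes 10 µg/mL fibronectin for 30 minutes after every collection and rinse. If adhesion is limiting, those should keep yielding while the others show bare plastic and clumps. In that case, compare ages using recoated dishes only.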